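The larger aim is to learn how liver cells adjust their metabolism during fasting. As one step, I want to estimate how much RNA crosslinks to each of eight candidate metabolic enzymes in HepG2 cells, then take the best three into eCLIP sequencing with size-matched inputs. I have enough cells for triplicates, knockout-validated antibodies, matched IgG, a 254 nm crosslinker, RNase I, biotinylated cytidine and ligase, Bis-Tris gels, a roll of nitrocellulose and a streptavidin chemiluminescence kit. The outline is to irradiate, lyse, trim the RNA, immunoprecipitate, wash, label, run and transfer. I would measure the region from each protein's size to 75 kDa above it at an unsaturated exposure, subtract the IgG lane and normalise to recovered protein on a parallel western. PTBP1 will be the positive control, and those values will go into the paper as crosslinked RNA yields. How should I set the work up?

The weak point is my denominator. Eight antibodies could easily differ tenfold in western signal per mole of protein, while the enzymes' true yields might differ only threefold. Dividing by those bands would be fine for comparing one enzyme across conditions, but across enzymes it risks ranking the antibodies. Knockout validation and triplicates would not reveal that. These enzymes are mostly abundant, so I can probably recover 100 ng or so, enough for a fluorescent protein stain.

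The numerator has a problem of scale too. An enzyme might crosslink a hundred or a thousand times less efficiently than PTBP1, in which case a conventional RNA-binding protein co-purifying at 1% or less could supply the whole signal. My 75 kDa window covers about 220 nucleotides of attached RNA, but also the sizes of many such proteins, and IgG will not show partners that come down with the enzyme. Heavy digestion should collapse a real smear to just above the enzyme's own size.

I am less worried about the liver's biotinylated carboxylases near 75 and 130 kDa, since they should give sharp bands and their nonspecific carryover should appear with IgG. Free RNA needs more thought, because the same problem of scale applies to it. If I call a signal crosslinked, have I shown that it depends on irradiation? So far every sample receives UV. An enzyme could carry uncrosslinked RNA through the washes that IgG never collects, and any of it held by the membrane would be counted. I do not know how much my nitrocellulose holds, and a trace could matter for such weak binders.

Each protein will therefore get a matched pulldown from unirradiated cells, labelled identically and transferred beside its irradiated partner onto the roll I will use for eCLIP. Across triplicates, I will take the difference between those lanes in the same window and divide by moles of enzyme from the stained gel. I will keep a high-RNase lane to check ownership. The three largest reproducible differences with the right size will go to sequencing, reported as relative UV-dependent signal. An enzyme whose paired lanes are indistinguishable will get no crosslinked yield.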